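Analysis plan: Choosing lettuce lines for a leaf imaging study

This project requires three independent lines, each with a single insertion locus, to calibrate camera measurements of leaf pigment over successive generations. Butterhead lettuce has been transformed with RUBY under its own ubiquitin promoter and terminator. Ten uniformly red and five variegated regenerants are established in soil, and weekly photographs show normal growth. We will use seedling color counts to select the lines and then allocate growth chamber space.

1. Forecast supply from color. We will assume 0–50 selfed seeds per uniformly red plant, regardless of vigor or yellow pollen. These plants appear to be male sterile, so the customary thousand seeds could be a twentyfold overestimate or worse. All ten will be retained, along with the variegated plants, which usually set seed and can yield fully red offspring.

2. Secure progeny by crossing. Every later step depends on this one. Wild type will be sown at intervals to cover the flowering period. From each transformant's first flower, we will wipe donor pollen onto its stigmas, tag the heads and harvest about two weeks later. Remaining heads will self and be collected separately.

3. Count before allocating space. We expect tens of filled seeds per line even with crossing. Because the fertility forecast has a narrow evidence base, we will record survival and seed set per head for both pollination types.

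4. Score seedlings. Red and pink seedlings will count as carriers. Patchy seedlings will be recorded separately as probable silencing, and green seedlings will be genotyped if they are in excess.

5. Estimate locus number within each line. For k unlinked insertions, the expected pigmented share is 1 − (1/2)^k in crosses and 1 − (1/4)^k in selfed families. We will seek 40–50 cross progeny and use binomial tests against 50% and 75%. Families too small to distinguish these will remain unresolved.

6. Test for homozygotes. Red selfed offspring will be classified through their own progeny. For one harmless insertion, the probability of finding none among n is (2/3)^n. Homozygotes may be unobtainable, so the imaging design will allow for hemizygotes maintained by crossing.

7. Apply a fallback. If seed remains insufficient and paler leaves suit the calibration, we will switch to the Arabidopsis ubiquitin 10 promoter with the pea RBCS terminator, whose pink transformants are usually fertile.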